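A food analyst would naturally assume that refrigerated eggs keep their drug residues. Yet more than half of their metronidazole can disappear in a month, by an unknown route, while freshly spiked controls look perfect.

Worm researchers can be misled too. Warm digestion to open the cuticle leaves plenty of RNA, but in fragments, probably because nucleases have time to act. In both cases the target changes before measurement, and the routine check misses it.

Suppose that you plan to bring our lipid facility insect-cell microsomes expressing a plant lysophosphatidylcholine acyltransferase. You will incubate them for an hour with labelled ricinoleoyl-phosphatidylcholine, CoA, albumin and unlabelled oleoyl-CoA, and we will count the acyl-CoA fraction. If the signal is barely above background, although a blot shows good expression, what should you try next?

Before adding more enzyme, consider that your product also waits in unstabilised material, where it can disappear as it accumulates. Your incubation is the storage period, membrane thioesterases could act like the nucleases, and the blot is the reassuring check. You might discard an active construct.

We know that yeast microsomes, without albumin, break down ricinoleoyl-CoA about five times faster than oleoyl-CoA. Albumin saves only oleoyl-CoA, and nearly all released ricinoleate becomes free acid despite the unlabelled pool. Insect membranes may differ, so first incubate ricinoleoyl-CoA with empty-vector microsomes and your usual albumin, and see how much survives.

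Freezing or immediate denaturation would stop your assay too. Instead, send us both extraction phases and the protein precipitate. We will add free ricinoleic acid to acyl-CoA and subtract the empty-vector value. Include a reaction with excess dithionitrobenzoic acid to remove CoA. Transfer should then nearly cease, while phospholipase activity should continue.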